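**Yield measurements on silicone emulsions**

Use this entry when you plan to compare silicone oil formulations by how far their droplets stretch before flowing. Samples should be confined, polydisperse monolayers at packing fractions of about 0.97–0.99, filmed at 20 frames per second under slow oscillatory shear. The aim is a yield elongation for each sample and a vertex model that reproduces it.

Most people start with Princen's rule, swapping neighbors when the water-filled junctions at a contact's ends touch. This reproduces the trend of yielding with packing but misses the values. Contacts seem to give way earlier, an impression resting on unquantified frames and indirect fitting.

1. Measure the packing fraction φ and droplets per unit area ρ in each movie, because denser samples need more elongation to yield.

2. Track droplets in quasistatic flow. Plot the reversible fraction, the share of shear taken up by shape change, against elongation along the shear. Read the yield elongation at 0.5, where rearrangement takes over.

3. Confirm that this curve and the measured velocities reproduce the observed shapes, since the fit depends on it.

4. Fit α in ℓ = α√((1−φ)/ρ) to the yield elongations, where ℓ is the cutoff distance between junction centers. This is the step that improves the values. Expect about twice the classical α ≈ 2.

5. Keep ℓ√ρ below 0.3, where simulations begin to fail. This requires φ above roughly 0.98 for classical α or, by calculation, 0.995 for doubled α. Mark comparisons at lower φ as extrapolations.

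6. For a few dozen swaps, measure the last-frame flat contact length relative to junction width. Repeat at a much higher frame rate, then at slower flow, locating where rapid collapse begins. Ordinary movies could miss junctions meeting between frames.

Is the fitted cutoff sure to work? No. It matches the fitted data better, but it can absorb other model errors, and its accuracy on new samples is unknown.

If collapse starts before the junctions touch, adopt their center separation at onset as the physical threshold for that speed. If they touch first at your working speed, keep Princen's rule as the physical criterion and record α as a calibration.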